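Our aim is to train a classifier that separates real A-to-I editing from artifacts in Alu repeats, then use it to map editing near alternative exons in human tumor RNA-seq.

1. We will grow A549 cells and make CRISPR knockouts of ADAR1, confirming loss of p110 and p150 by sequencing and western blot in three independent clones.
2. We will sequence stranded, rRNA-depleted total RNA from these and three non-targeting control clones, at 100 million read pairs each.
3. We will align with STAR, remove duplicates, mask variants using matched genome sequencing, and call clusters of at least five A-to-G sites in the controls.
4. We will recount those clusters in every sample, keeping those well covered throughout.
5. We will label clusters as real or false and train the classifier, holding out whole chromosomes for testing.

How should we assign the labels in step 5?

The tempting rule is to call a cluster real if it disappears in the knockouts and false if it persists. I trust the first half. Matched genome sequencing removes most inherited and somatic variants, three clones guard against clonal quirks, and requiring coverage throughout prevents a silenced transcript from looking like lost editing.

Persistence is harder to interpret. Residual p110 or p150 is an unlikely explanation given your validation, but the cells still have the gene for ADAR2. What remains in the knockouts could therefore include both alignment errors and true ADAR2 editing. Even one cluster can contain sites that vanish alongside sites that stay, and ADAR2 may gain access to some when ADAR1 stops competing for the duplex.

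I would expect ADAR1 to account for most Alu editing in A549, which might seem to make this negligible. However, the false class is drawn entirely from what remains. After duplicate removal, variant masking and a requirement for five A-to-G changes on the correct strand, artifacts may be scarce, so even modest ADAR2 activity could supply a large share of that class, though results differ between labs on how much Alu editing ADAR2 sustains without ADAR1.

Your application makes this matter more. Total RNA includes intronic pre-mRNA, where nuclear ADAR2 acts and where editing can influence splicing. The classifier could learn to reject real sites near alternative exons, especially costly in tumors with more ADAR2 activity. Holding out chromosomes would not expose the problem, because the test labels would share the error. I am confident about that weakness, although I cannot tell its size from the outline.

I would label clusters real when their editing falls to near background across all three ADAR1 knockouts, and leave the rest unassigned until you have also knocked out ADARB1, which encodes ADAR2, in those clones. Clusters that disappear then join the real class. Label as false only those that remain well covered and essentially unchanged without either enzyme, and leave partial or inconsistent responses out of training.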